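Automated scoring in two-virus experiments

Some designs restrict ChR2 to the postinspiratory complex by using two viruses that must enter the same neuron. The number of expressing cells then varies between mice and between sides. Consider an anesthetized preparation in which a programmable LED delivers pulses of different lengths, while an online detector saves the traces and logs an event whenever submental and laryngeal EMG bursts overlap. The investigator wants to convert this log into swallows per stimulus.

Overlap alone cannot establish swallowing. Where expression is sparse and asymmetric, both muscle groups may fire in reversed sequence, and the detector will accept the event.

Program it to compare peak times, and regress burst duration on light duration for each animal and pattern. True swallows peak submentally first, outlast short stimuli and have nearly flat slopes. Paired bursts that peak laryngeally first, remain within the illumination and lengthen with it require a class distinct from both swallowing and ordinary laryngeal activation. Because this pattern remains provisional, verify the rules against water-evoked swallows.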